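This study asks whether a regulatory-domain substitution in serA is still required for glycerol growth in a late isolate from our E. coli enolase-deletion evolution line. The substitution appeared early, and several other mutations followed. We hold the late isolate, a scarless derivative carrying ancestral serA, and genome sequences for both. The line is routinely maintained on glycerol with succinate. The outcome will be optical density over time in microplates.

All precultures for the primary analysis will use xylose plus succinate, with glycerol also excluded from recovery plates. The maintenance medium could favor new serA suppressors before measurement begins, making a required allele appear dispensable.

Eight verified colonies per strain will be grown separately in M9 with 40 mM succinate and a provisional 10 mM xylose. After three carbon-free washes at 6,000 × g for three minutes each, cells will enter M9 with 20 mM glycerol at OD600 0.01, with and without succinate.

The preculture is the unit of replication. Curves will run for at least 120 hours and will not be averaged. Any revertant growing on glycerol alone will have all of serA sequenced, followed by retesting and genome sequencing if it is unchanged.

We will infer necessity if the parent grows consistently and revertants grow only with supplement. We will infer dispensability from uniform growth without new mutations. Irregular lags will be treated as suspected suppression.

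Because xylose has support from only one evolved background, a secondary comparison will check escape after each preculture medium.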